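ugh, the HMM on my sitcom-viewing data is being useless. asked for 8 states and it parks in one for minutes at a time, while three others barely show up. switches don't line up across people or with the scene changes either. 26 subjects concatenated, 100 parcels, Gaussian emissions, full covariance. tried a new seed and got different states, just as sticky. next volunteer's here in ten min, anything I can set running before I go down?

My bet is that the states are picking out subjects, which would explain the long stays and the unaligned switches. Z-score each parcel within each subject and run before concatenating, reduce to about 20 components with one group PCA, and refit with a shared covariance matrix (covariance_type="tied" in hmmlearn). Full covariance on 100 parcels costs 5,050 parameters per state, so fits are unstable and can latch onto individual connectivity even after z-scoring. Sharing it makes the states differ in mean activity, which is more likely to follow the sitcom.

Set that looping over 4, 6 and 8 states, with ten seeds each and up to 500 iterations, saving every fit. Pass in the run lengths so the joins aren't counted as transitions. Make sure the first fit starts, then go down.

When you're back, plot each subject's state occupancy from the old fit. If each person lives in one or two states, with switches at the joins, that confirms it. If states instead follow time within the run, suspect slow drift and high-pass at about 0.008 Hz. If the rare states coincide with framewise displacement or global signal spikes, they're collecting artifacts, so tighten the nuisance regression.

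For the new fits, keep the best likelihood at each state count and check that the top few seeds give similar maps, matching states first because their labels are arbitrary. You're hoping for visits lasting seconds to tens of seconds, with most people using most states. Shift scene times about 5 s later before comparing.

If people still don't line up, check intersubject correlation in auditory and visual parcels. It should be strong, and if it isn't, look at stimulus onsets and trimming. If it is, fit the HMM to the group-average time series to isolate the shared response. And if scene boundaries are what you're really after, BrainIAK's EventSegment suits that better, since it models a sequence of events that never recur.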